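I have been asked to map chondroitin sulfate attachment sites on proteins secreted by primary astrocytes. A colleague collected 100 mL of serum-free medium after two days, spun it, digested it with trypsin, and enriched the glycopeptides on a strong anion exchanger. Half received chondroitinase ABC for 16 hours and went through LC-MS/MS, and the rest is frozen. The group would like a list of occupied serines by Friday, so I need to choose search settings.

Ordinarily I would search for the linkage hexasaccharide, but that assumes the lyase finished, and 16 hours is no guarantee. DNA and RNA from the astrocytes would have bound the exchanger too. They can inhibit the enzyme enough to leave mostly octasaccharides, which my search would skip without warning.

For the existing files, I will allow serine additions of 993.2809 + 379.1115n + 79.9568s Da, with n covering zero to four extra disaccharides and s counting sulfates. That retains the hexasaccharides. I will also permit sialic acid at 291.0954 Da, then prune the list once I have verified spectra.

The frozen half lets me address the cause. I will desalt and split it, giving one portion benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Both portions then get heating, ultrafiltration and chondroitinase, in that order.

Evidence across cell types is thin, so I should check my own sample. I will total each remnant size over charge states, adducts and sulfate losses. A shift toward hexasaccharides after benzonase would point to inhibition.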